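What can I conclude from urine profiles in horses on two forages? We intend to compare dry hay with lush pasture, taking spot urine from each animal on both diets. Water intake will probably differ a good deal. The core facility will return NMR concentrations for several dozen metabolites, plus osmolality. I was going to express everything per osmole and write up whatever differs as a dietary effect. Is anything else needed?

Each number from the facility combines signal from the compound with any background or overlapping peaks, and not every reading need shrink as urine gets more watery. Divide an unchanging reading by osmolality, and a diet with half the osmolality appears to double it. In horses, treat this as something to expect and test for.

Compare measured osmolalities between diets. Then ask for a stepwise dilution of pooled urine covering that range, plus water blanks. Concentration divided by osmolality should hold steady. Inspect the smallest peaks, and plot raw concentration against osmolality on log scales, for all samples and for each forage. A slope around one favors division.

Try first removing metabolites that are widely unquantifiable, or that occupy a narrow band regardless of osmolality. If a flat one behaves properly in the dilutions, study its raw values before removal, since pasture could really be raising its output.

Where the checks show it, you can write that a reading "did not track dilution and was excluded." Blaming evaporation during preparation would overreach, as background or contamination could look the same. Report per-osmole diet differences only for metabolites that pass.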